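A hasty reader takes a high ANGPTL3 result to mean plenty of active enzyme inhibitor in the blood. However, the usual antibody assay counts both the active three-chain assembly and single chains, which are apparently inactive and more common. Isolating the active pool requires an assay that ignores single chains.

Nitrite invites the same mistake in dilute cultures of benzene-degrading microbes. It accumulates before benzene is touched, probably as neighbouring microbes use up vitamins, so converting it into benzene consumed exaggerates early progress. Both cases assign a shared signal to a sole owner.

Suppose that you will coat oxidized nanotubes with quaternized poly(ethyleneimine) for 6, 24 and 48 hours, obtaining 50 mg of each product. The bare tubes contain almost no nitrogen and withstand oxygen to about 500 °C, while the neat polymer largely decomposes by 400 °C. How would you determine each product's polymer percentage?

That temperature gap makes thermogravimetry tempting, so match the parts first.

| Shared signal | Credited to | Also supplied by |
|---|---|---|
| Antibody response | Active assemblies | Single chains |
| Nitrite | Benzene use | Probably vitamin use |
| Mass lost by 400 °C | Polymer | Probably tube carbon |

The loading would therefore come out high. The match has a limit: a benzene-free bottle can expose background nitrite, but a polymer-free blank cannot expose burning that needs the coating.

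Remember that coated tubes appear to burn together with their polymer, so oxidative thermogravimetry can exaggerate loading two- to threefold. Measure nitrogen instead. Wash out free polymer and nitrogenous reagents, dry well, and run CHN analysis on each product, the bare tubes and the applied derivative. Then use polymer wt% = 100 × (N_coated − N_tubes)/(N_polymer − N_tubes). Hypothetical values of 2.1% for a product, 0.1% for tubes and 10.1% for polymer give 20%. Accept differences between coating times only if they exceed replicate scatter.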